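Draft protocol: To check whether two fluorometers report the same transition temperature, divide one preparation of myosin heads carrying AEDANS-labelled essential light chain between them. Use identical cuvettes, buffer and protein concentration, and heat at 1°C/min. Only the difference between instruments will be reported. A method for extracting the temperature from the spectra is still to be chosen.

Comments: A probe on a separable subunit makes a shift hard to assign, because the subunit supplies its own environment after leaving. This chain can be bluer when free, so its blue step probably reflects release and could be mistaken for burial. That may well happen here, but it will happen equally in both instruments, and naming the event cannot change their difference. An ordinary midpoint fit will do.

1. Excite at 365 nm and record I450/I535 for three fresh aliquots per instrument.
2. Normalize each curve and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where d is the width.
3. Report the difference in mean midpoint, T0.5, with its confidence interval.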